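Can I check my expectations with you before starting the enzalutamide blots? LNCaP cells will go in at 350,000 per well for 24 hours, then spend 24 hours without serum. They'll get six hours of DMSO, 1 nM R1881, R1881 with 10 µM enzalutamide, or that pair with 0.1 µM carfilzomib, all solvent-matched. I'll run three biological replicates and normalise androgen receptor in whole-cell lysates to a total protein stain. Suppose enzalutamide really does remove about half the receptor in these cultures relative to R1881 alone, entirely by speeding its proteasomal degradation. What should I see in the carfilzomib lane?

Let's start with what the band measures: extracted, roughly 110 kDa receptor per unit of total protein. We'll set R1881 alone at 100 and the enzalutamide lane at 50. Carfilzomib is present from the start, so it only has to prevent that loss.

Could the dose be too low or too slow? We would need much of the degradation to continue through a good part of the six hours. Carfilzomib enters cells readily and irreversibly inhibits the proteasome's chymotrypsin-like site at low nanomolar concentrations, so 100 nM should act within roughly the first hour. That lag and the remaining catalytic sites could leave rescue incomplete, but are unlikely to hide it. Accumulation of total ubiquitin conjugates would confirm inhibition.

Could the spared receptor be missing from our band? Some may run higher as ubiquitinated species or become poorly soluble. Most of it would have to do so to erase the rescue, whereas deubiquitinases continually remove chains and a denaturing whole-cell lysate recovers most of the receptor. We would expect a modest shortfall at most.

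Could the band rise even if enzalutamide acted some other way? Carfilzomib also slows basal receptor turnover, so it could. In that case we would expect an enzalutamide gap to persist against R1881 plus carfilzomib, which makes that extra lane useful if we want to prove the mechanism. It doesn't change the prediction under your assumption.

We should therefore see a carfilzomib band clearly stronger than with R1881 plus enzalutamide, returning most or all of the way to the R1881 level. As a rough estimate, that means 80 to 100 on our scale, perhaps slightly more if basal turnover is also blocked, and possibly with a faint smear above it.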